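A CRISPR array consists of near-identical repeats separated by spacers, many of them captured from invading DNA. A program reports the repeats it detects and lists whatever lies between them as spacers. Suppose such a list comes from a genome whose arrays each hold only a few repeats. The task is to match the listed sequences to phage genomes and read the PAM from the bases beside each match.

With few copies, degenerate outer repeats can shorten the consensus by k bases, which then join every spacer. Each matches a target by chance one time in four, adding about 0.75k mismatches. The flank on that side also moves k bases outward, so widening it never recovers a PAM left inside the match.

True spacers differ, whereas repeat bases recur. Therefore, before searching, stack distinct, consistently oriented spacers by either end and compute each column's highest base frequency. Where several terminal columns approach one, their count estimates k. Restore those bases to the repeat.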